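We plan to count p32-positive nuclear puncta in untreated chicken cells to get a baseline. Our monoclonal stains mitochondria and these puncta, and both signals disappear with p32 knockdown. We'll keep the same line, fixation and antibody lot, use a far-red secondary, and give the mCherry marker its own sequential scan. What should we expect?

Most people would worry about mCherry bleeding into the antibody channel, but separate scans with well-separated dyes take care of that.

Looking inside an assembly with a binding reagent also raises the question of whether its site is reachable. Some p32 staining works elsewhere in the cell yet misses puncta, possibly because epitopes are covered. A negative then needs checking against puncta containing fluorescent p32 without its mitochondrial targeting signal.

That failure requires an antibody unable to see its target in the structure. Yours already stains these very puncta under these conditions, and knockdown establishes specificity. Expect labelled mitochondria and labelled puncta. Skip the fusion, keep your usual controls, and count at a fixed threshold.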